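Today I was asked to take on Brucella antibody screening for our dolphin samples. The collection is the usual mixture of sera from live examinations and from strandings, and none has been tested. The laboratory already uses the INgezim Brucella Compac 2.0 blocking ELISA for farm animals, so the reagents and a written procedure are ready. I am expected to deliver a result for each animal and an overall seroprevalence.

My most consequential choice is how much serum goes in the well. The farm procedure would call about a fifth of unexposed dolphins positive at 1:5, and a smaller share at 1:10, probably through nonspecific or cross-reactive blocking. At 1:40, real positives begin to disappear. I will therefore start at 1:20, using 5 µL serum with 95 µL diluent, and retain the 40% cut-off.

That setting rests on few infected animals, so I want my own check. It needs culture-confirmed positives and dozens of previously seronegative dolphins under human care, without wild contact or compatible disease. Strandings of unknown status cannot tell me about specificity.

Both panels will go on plates in duplicate, in twofold steps from 1:5 to 1:40. I will plot 100 × (1 − sample optical density / negative control optical density) and pick the dilution that finds the most positives while leaving every negative below the cut-off. Ideally, I will confirm it on separate sera.

My report will give confidence intervals, call the dilution provisional and describe positives as exposed.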